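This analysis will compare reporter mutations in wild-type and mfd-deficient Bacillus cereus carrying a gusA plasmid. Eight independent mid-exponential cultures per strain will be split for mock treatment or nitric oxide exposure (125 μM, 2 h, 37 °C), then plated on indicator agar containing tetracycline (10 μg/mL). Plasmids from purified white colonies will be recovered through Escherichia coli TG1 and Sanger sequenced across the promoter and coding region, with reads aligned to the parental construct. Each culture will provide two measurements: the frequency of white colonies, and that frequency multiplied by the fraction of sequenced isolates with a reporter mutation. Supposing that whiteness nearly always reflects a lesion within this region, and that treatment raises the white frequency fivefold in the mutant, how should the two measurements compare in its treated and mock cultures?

The second measurement differs from the first only by the fraction of isolates confirmed as mutant. Could passage through TG1 inflate that fraction? At roughly 10⁻¹⁰ to 10⁻⁹ errors per base per generation, a 2 kb region copied for about 30 generations would change in fewer than one in ten thousand lineages. Sanger sequencing also reads only the majority sequence, whiteness is scored before transfer, and both arms undergo the same passage, so this contribution is negligible. Since nearly every white isolate already carries a lesion, the multiplier will be close to one throughout. The two measurements should nearly coincide within each culture, and both should be about fivefold higher after nitric oxide than after mock treatment.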